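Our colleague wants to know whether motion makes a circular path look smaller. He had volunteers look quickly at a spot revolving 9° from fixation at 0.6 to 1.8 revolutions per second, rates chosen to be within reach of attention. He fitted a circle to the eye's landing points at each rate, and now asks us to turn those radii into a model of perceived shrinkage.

These radii cannot establish perceived shrinkage. Saccades undershoot revolving targets far below the attentional limit, apparently because of how the movement is programmed. Before modelling, choose a tolerable gain, meaning amplitude over radius. A gain of 0.85 permits roughly 20°/s, or 20/(2πR) revolutions per second. At 9° that is 0.35, which all his conditions exceed. He should collect slower trials with a stationary baseline, or test fast motion through perceptual judgements during fixation. Smaller orbits should allow proportionally higher rates, though this scaling is uncertain and needs piloting.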